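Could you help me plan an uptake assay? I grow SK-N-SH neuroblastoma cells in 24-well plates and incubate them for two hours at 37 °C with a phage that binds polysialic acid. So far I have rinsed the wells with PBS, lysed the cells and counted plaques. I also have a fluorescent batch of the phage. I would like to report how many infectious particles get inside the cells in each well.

Reporting those counts would overstate uptake, because phage stuck to the outside also forms plaques. If surface phage outnumbers internal phage a hundredfold, leaving just 1% doubles your answer.

The usual remedies are unreliable because capsids are often tougher than cells. Acid can damage the cells while leaving phage attached, and proteases inactivate it only partly. Instead, fill its binding sites with excess soluble receptor so that it washes away.

1. After uptake, wash twice with culture medium.
2. Incubate for five minutes at 37 °C in 5% CO₂ in medium containing 1 mg/mL polysialic acid (colominic acid sodium salt). Do this three times, with fresh solution each time.
3. Wash five times with PBS, and fix any imaging wells in 4% paraformaldehyde.
4. Briefly trypsinize the rest, pellet at 400 × g for four minutes, and wash twice with PBS.
5. Resuspend in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. Leave for an hour at room temperature, vortexing for ten seconds before and after.
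6. In every assay, treat matched cells identically but omit lysis.
7. Titer both in plaque-forming units (PFU). Internalized PFU equals lysed PFU minus unlysed PFU.

Trust the difference only when the unlysed titer is a small fraction of the lysed titer. Otherwise, add more competitor or more rounds.

The evidence comes from one phage and one cell line, and is only qualitative for acid, so check your own system. Your fluorescent phage should vanish from the surface but remain in vesicles, cells loaded at 4 °C should strip to background, and free phage should survive an hour in lysis buffer.

Remember that uptake may continue during the fifteen warm minutes of stripping, and that plaques miss any phage inactivated inside the cells.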